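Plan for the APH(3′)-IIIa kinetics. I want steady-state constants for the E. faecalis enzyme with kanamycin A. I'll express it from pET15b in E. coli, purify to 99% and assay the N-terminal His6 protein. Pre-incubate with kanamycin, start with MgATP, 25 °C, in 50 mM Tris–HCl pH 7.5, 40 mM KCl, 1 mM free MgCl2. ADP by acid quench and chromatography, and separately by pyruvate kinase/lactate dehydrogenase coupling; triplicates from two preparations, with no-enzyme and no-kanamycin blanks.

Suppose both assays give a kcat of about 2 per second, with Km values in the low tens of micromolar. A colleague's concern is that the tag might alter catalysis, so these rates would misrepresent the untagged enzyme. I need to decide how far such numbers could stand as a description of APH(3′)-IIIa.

The pET15b leader adds roughly 2 kDa to a 31 kDa enzyme. Both assays use the same construct, so their agreement cannot exclude a tag effect. However, materially changing this description would require a severalfold shift in binding or turnover. Catalysis occurs in the cleft between the kinase lobes, and turnover is largely limited by ADP release. A flexible terminal extension has no obvious means of changing either so much, and about 2 per second with Km values in the low tens of micromolar is ordinary behaviour for this enzyme. Nor can the tag deplete magnesium, since tens of nanomolar protein would face 1 mM free metal.

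Substrate depletion or slow coupling could also distort the rates. At an illustrative 20 nM enzyme, maximal ADP production is roughly 2.4 µM per minute. With 10 µM substrate near Km, about 10% is consumed in a minute, so early slopes are usable. A few units per millilitre of coupling enzymes provide roughly a thousandfold excess capacity, and agreement with the quench assay argues directly against a coupling limit.

The numbers can reasonably stand as steady-state constants for APH(3′)-IIIa with kanamycin A in this buffer at 25 °C, with the His6 construct and fixed cosubstrate concentrations stated. Thrombin cleavage and comparison would be needed only to claim precise equivalence or interpret small differences from untagged enzyme.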